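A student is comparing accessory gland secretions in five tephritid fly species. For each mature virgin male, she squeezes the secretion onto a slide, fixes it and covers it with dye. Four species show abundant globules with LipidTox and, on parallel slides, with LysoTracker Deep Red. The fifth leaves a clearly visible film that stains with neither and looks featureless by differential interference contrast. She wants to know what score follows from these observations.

The scoring rule follows from what must happen to produce a fluorescent globule.

1. Signal requires that a lipid structure is in the sample, that dye reaches it, and that the stain and microscope work.
2. Darkness therefore implies a lack of detectable structures only when access and detection are both assured.
3. In a whole gland, access depends on the wall, which may admit dye in one species and exclude it in another. Replicate males share that property, so such a negative stays unknown until glands are opened and restained.
4. Here the secretion was squeezed out before the dye was added. No wall lay between them, so access is assured and puncturing further glands would add nothing.
5. The four positive species show that detection works and that globules survive the preparation. The visible film shows that the fifth sample was retained. Agreement between both dyes and the label-free image argues against failure of one particular stain.

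The ordinary reading thus holds. She should score the fifth species as absent and report no detectable neutral lipid structures. That wording leaves room for polar or finely dispersed lipid, which these observations cannot exclude.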